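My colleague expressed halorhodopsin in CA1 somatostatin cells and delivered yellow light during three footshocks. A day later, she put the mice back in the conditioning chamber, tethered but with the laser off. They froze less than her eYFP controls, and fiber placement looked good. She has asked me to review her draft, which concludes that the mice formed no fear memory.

That conclusion is premature, since silencing the same cells again might uncover a memory. She should repeat the experiment, adding shock-free tests with two minutes off, three on at the original settings, and two off. These belong in both novel and training chambers, counterbalanced, before laser-off recall. Somatostatin silencing can trigger freezing in a novel chamber, while other manipulations may require the familiar one. Reversible freezing beyond that of eYFP mice and opsin mice shocked without light would demonstrate stored fear. Published findings are mixed, so she needs to check this directly.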